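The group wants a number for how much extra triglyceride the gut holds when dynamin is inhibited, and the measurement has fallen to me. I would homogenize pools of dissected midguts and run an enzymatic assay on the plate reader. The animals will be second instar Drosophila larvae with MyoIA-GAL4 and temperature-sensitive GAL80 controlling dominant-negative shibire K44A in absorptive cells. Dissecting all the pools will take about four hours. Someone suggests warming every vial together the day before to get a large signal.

A day of warming works against me. When K44A is induced in these cells in second instars, droplets are increasing at 3 hours, fill most of the posterior midgut at 6, and are close to gone at 24. Once I have homogenized the tissue, I can't see whether I caught it loaded, so a flat reading would be easy to misinterpret. I should aim for about 6 hours and establish the timing by microscopy first.

1. I'll raise K44A larvae and driver-only controls at 18°C, then move both onto prewarmed food at about 29°C. I'll dye the pilot food to follow feeding. If they quit eating, I can't put later changes down to lipid transport alone.
2. I'll stain guts from both groups with Nile red at 0, 6 and 24 hours.
3. If just the K44A guts load and unload, I'll keep 6 hours. If they remain fattier than controls, I can collect later. If the controls behave the same way, I'll investigate temperature, food and stage. If I see no accumulation, I'll look at 3 and 12 hours and test transgene expression.
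4. For the assay, I'll spread the transfers over four hours, alternating genotypes and matching each transfer to its dissection slot. Otherwise my last pool would get four more hours of induction than my first.
5. I'll freeze each pool promptly and stain a few siblings from its vial to verify loading.
6. I'll measure triglyceride against standards, subtract free glycerol, normalize to protein, and compare with controls harvested at the same interval.

The staining doesn't tell me how large the triglyceride change will be, so that figure has to come from the plate. Unless my pilot points to a better window, I'll collect every pool at 6 hours and report the result as the difference at that time.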